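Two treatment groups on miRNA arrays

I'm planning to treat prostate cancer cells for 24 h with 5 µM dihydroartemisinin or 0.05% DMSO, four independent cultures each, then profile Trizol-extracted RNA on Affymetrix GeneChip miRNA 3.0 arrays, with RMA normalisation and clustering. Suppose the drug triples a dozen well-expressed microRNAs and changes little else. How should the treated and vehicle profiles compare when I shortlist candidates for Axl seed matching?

A threefold increase is about 1.6 log2 units, which is large compared with the usual scatter between replicate cultures for well-expressed microRNAs. Four cultures per group should resolve it.

RMA does force the arrays to share one intensity distribution, so could it normalise the response away? That would be a serious problem if the drug shifted a large share of microRNAs in one direction. Here only a dozen move among hundreds of detectable ones, so the distributions are already nearly identical. Normalisation and the array's limited dynamic range may trim the fold changes, especially for the very brightest probes, but should preserve their direction.

You should therefore see largely matching profiles, with those dozen microRNAs standing out as higher in the treated cultures, at roughly two- to threefold. Clustering on the most variable expressed microRNAs should separate drug from DMSO. Rank the human probe sets by fold change and adjusted P value, and take that upregulated group forward for seed matching against the Axl 3′ UTR.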